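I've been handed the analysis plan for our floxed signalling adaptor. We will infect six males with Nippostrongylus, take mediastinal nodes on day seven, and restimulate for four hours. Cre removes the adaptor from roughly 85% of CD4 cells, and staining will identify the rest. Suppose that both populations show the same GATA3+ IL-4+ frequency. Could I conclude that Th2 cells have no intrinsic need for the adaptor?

My controls would be a small group living among mutants, and relying on them for part of the stimulus. In any process that amplifies itself through a secreted factor, a healthy minority may be unable to get things going alone. Two populations could then fail for different reasons and give the same number.

Here the factor is IL-4. Deleted cells might be unable to differentiate, while the remaining 15% stall, probably because too little cytokine reaches them. I would call the adaptor dispensable within the cell when it wasn't. The evidence for this trap is limited, but nothing in our design excludes it.

So equality alone won't support that conclusion. I'll add separate, equally infected control mice to see whether the escapers respond normally. If they are impaired, the decision must come from mixed chimeras: irradiated CD45.1 hosts given equal parts CD45.1/CD45.2 control and CD45.2 mutant marrow, making about 58% of donor T cells gene-sufficient. After at least eight weeks I'll infect them, confirm a robust control response, and test whether mutant cells lag behind control donor cells in the same mouse.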